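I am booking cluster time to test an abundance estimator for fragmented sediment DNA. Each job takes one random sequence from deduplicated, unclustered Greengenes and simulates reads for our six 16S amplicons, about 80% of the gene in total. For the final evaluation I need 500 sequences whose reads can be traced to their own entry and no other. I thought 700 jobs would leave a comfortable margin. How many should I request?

Request about 1,550 for now, because 700 would probably supply only around 270 usable sequences. The booking depends mainly on the fraction p of references that your reads single out. Near-identical entries often differ only in the unsequenced fifth of the gene, so p is around 0.4 even with perfect reads.

1. Count p if you can. Run in silico PCR across all of Greengenes, allowing two mismatches per primer, and retain only read-covered bases without primers. Group identical six-region patterns, recording amplification failure as a separate state. Divide the number of amplified entries that are alone by the database size.
2. For 99% assurance, choose the smallest N with Np − 2.33√(Np(1−p)) ≥ 500. This gives about 1,390 at p = 0.39, or about 1,550 at 0.35. The lower rate is prudent until you have counted, since the starting estimate comes from one panel and the formula covers only sampling luck.
3. Judge each draw against the entire database, since its twin will seldom be among your other draws, and compare your yield with Np.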